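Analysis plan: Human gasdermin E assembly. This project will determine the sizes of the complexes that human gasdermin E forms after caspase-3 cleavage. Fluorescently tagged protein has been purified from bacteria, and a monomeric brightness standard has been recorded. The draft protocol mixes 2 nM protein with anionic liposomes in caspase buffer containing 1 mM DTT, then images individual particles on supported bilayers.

We will choose the buffer before sizing any particles. Routine reductants at 1 mM can keep nanomolar mouse gasdermin D from associating stably with membranes. That finding is not consistent across laboratories and may not extend to gasdermin E, so we will test it directly.

Cleaved protein will be exchanged into neutral HEPES-buffered saline and split, giving both arms identical cleavage. One half will receive 1 mM DTT before an hour's incubation with liposomes. Uncleaved protein will define background binding.

The first endpoint will be spots per area, corrected for dilution after incubation. Brightness alone could miss inhibition, because protein that fails to insert can be rinsed away. If DTT lowers density, we will omit it and titrate any unavoidable residue. Only then will we fit Gaussians at integer multiples of monomer brightness, allowing for dark tags.

We will not assume that bacterial expression leaves cysteines unmodified. Acylation will be assessed by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, against a control lacking hydroxylamine.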